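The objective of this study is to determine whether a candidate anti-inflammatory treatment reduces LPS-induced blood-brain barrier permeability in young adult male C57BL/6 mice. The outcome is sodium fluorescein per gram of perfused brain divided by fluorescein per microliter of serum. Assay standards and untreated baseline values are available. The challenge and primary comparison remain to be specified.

We will compare uptake between drug and placebo groups 24 hours after the second of two intraperitoneal LPS injections, each 2 mg/kg, given one hour after lights-off on consecutive days. This schedule should yield dependable leak with almost no losses. We will not escalate a single injection, because 3 mg/kg may leave little leak to reduce, while deaths at 5 mg/kg would restrict analysis to survivors. Evidence is thin and inconsistent across laboratories, so enrollment will begin only after a small cohort confirms survival and uptake above time-matched vehicle controls.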